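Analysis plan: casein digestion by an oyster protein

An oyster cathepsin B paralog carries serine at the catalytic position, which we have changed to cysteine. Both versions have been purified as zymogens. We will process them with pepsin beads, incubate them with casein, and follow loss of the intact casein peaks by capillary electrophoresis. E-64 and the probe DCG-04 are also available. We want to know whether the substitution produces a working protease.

The deciding comparison will be mutant against identically treated parent. We will activate briefly, sampling within the first five minutes, add pepstatin, remove the beads, and add casein immediately, because a revived paralog can rapidly digest itself. Only quenched digests will wait in the autosampler.

Rescue means reproducible casein loss that increases with processing and enzyme concentration, while the processed, surviving parent and a pepsin-only mock stay at background. We will require neither E-64 inhibition nor DCG-04 labeling, since the paralog's remaining substitutions may impair both even when catalysis works.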